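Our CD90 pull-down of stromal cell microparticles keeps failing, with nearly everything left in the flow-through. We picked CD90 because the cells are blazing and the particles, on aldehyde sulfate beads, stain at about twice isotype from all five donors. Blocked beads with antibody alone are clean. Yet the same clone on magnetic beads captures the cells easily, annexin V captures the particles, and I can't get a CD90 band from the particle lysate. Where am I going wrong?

Your pull-down is probably working, and the particles carry too little CD90 to be captured. Bright cells needn't shed bright particles, and particles with no CD90 can still stain at twice isotype. Your clean beads don't exclude antibody sticking nonspecifically to particles, which would repeat across donors.

I'd check these in order:

1. Test whether the stain is real. Use the same antibody on equal amounts of identically processed particles from confirmed CD90-negative cells, such as B cells. If they shift as much as yours, you have no evidence of specific staining. As a supporting check, preblock with a 20- to 50-fold excess of the unlabelled clone before adding directly labelled antibody. If the shift persists, it's background.
2. Check whether CD90 is scarce or the blot is missing it. Run concentrated particles beside a dilution series of cell lysate, looking around 25 to 35 kDa. Lyse directly in non-reducing SDS buffer, since CD90 resists cold Triton and some clones need intact disulfides. A band from dilute cells but none from particles means there is little to capture.
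3. Look for a small positive subset by staining equal amounts of input and flow-through on aldehyde sulfate beads. If the signal falls to the level of the negative particles, you're already catching it.

Only if CD90 proves real and stays in the flow-through would I try smaller beads and overnight capture at 4 °C. Otherwise, screen CD73, CD29 and CD44 on the particles and capture with whichever stains furthest above particles lacking that antigen. If you just need recovery from culture medium, stay with annexin V and release with EDTA.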